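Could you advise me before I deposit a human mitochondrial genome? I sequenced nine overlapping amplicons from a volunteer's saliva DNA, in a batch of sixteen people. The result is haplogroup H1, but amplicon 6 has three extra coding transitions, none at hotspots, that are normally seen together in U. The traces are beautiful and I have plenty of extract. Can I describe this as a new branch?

Hold the submission. Mitochondrial DNA does not recombine, so U markers confined to one amplicon suggest that two people contributed to your assembly.

First, count conflicts against H1 and against U, ignoring private variants. Your three ordinary coding transitions earn 2 points each against H1. Provided the total against U is higher, your score is 6, which strongly suggests a mosaic.

The decisive job is to make new PCR products from the saliva extract for both sides. Read all of amplicon 6, overlaps included, and diagnostic positions in at least one other. With your supply, I would check all eight. Amplicon 6 is the likelier stray, but it could be your volunteer's only contribution, in which case it would repeat perfectly inside somebody else's genome.

Classify each result separately. If everything now fits H1, replace amplicon 6 completely. If it stays U and others turn U, resequence the genome. Should both lineages persist, look into contamination or nuclear copies.

Finally, inspect the overlaps and expected markers, and search the other fifteen genomes for a donor and a reciprocal exchange.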